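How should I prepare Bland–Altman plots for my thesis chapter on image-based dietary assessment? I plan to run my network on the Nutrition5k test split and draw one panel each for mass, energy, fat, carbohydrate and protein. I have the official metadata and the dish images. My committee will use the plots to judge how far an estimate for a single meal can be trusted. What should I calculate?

**Best answer:** Audit the reference values before you draw anything. Nutrition5k sums its nutrients from recorded ingredients, and under 1% of its test dishes have grossly overstated weights. These make the limits for mass, energy and fat up to ten times wider and pull the bias toward underestimation. Carbohydrate is affected less. Plot the labels as they come and your committee will see a network that looks much less precise than it is.

1. Save the official labels and put your predictions out of sight.
2. Sort by each target and inspect the extremes for impossible values, such as a serving of several kilograms.
3. Look for unusual ingredient weights, and compare each ingredient sum with the stated dish mass. A believable total can conceal a bad component.
4. Correct gross errors using independent evidence, such as the dish image, then recompute mass and every nutrient. A large residual is insufficient grounds, since the dish may just be hard.
5. Using the same predictions for both label sets, calculate prediction minus reference and plot it against the mean of the two.
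6. Draw the bias at the mean difference and the limits at bias ± 1.96 standard deviations of the differences.

**Follow-up:** Why do so few dishes have such an effect? Must I explain how their weights went wrong first?

**Reply:** The effect follows directly from arithmetic. An inflated weight raises each nutrient in proportion to that ingredient's content, while your network still predicts a normal portion. With k of n labels too high by a large amount E, the variance behind your limits grows by about kE²/n, so size overwhelms rarity. That doesn't reveal how a particular weight came to be misrecorded, but your decision only needs evidence that it is wrong. Put the original and corrected panels side by side, and give the number of changed records in the caption.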